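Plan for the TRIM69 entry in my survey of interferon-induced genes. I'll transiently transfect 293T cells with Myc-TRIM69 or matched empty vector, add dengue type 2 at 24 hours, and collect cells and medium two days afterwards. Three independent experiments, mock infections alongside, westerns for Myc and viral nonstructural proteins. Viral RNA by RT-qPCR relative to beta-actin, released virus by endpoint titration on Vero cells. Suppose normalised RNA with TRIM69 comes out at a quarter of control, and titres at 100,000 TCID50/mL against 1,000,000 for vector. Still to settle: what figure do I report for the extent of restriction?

I have a fourfold fall in RNA and a tenfold fall in titre, and they measure different things. The RNA reflects cell-associated viral genomes relative to a host transcript, while the titre reflects infectious virus released by the whole well. They need not match, especially after two days of replication, release and spread.

What else differs between the wells? Empty vector matches the DNA and transfection reagent, but not the burden of making TRIM69. If the protein killed cells, the titre would fall without any specific restriction, and that error would not cancel. However, cell loss alone would have to remove about 90% of the culture to explain the titre. That would be conspicuous in the mock-infected wells, and it would not by itself lower viral RNA per unit of actin. Milder toxicity could contribute, but nothing here points to it, and I can look at the monolayers and actin signals I will already have.

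Could the reference itself move? Actin RNA would have to rise fourfold per cell to create the RNA result, which is implausible and would leave the independent titre unexplained.

I also wonder about untransfected cells, which still make virus. They would dilute the effect, and 293T cells generally transfect well, so I would report the culture-level result without correcting it. The remaining 2.5-fold gap between the assays is only 0.4 log, near the usual precision of endpoint titration, so I would not infer a separate block in assembly or release.

I would report that TRIM69 overexpression reduced infectious dengue 2 yield about tenfold (1 log, or 90%, from 1,000,000 to 100,000 TCID50/mL) in 293T cells at 48 hours after infection. Alongside that headline figure, I would give the fourfold (75%) reduction in normalised viral RNA, keeping the two measurements separate.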